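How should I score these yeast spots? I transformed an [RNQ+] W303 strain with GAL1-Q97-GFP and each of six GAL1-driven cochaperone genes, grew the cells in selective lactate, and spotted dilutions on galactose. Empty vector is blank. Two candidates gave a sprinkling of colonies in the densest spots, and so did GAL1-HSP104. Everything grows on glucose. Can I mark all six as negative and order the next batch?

Best answer: Repeat the spotting after an overnight preculture in selective 2% galactose, treating empty vector and Hsp104 identically. Q97 aggregates within hours, so a suppressor switched on alongside it has little time to act, and even Hsp104 can look sparse. After preinduction, real suppressors should grow uniformly while vector stays inhibited, probably because protected cells gradually lose Rnq1 seeds and take over. Also count your existing colonies, since recurrence with a candidate but not with vector supports suppression. The evidence is limited, so check that your two controls separate before rejecting anything.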